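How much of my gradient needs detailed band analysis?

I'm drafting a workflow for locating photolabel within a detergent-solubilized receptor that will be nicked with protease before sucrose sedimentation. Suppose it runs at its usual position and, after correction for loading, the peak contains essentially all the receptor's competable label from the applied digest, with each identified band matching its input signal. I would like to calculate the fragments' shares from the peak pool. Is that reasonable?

Yes, with the recovery you describe, the peak pool is the right sample.

The time to worry is when a competable fragment is plentiful in the starting digest and scarce in the peak. That happens with trypsin-nicked rabbit muscle RyR1 in CHAPS, where the channel sediments at its normal position but most of a strongly labeled C-terminal piece lags far behind. An unchanged position would therefore be weak grounds for your plan.

Your case rests on something stronger, which is that the peak accounts for the receptor's competable input, band by band. There is no substantial receptor label left over to belong to a heavily labeled fragment elsewhere. Sequencing and quantifying bands throughout the other fractions would not materially change your shares.

Keep the detector within its linear range and use matched loads. For each fragment, subtract the signal obtained with excess competitor from the signal without it, then divide by the sum of those differences for all receptor fragments. Go ahead and report the shares from the peak.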